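The inhibitor PR-957 is used to measure how much of a tissue's proteasome activity comes from one subunit, β5i. A minimal dose calibrated on sensitive proteasomes leaves another β5i-containing subtype partly active, possibly because an adjacent subunit alters the site. The estimate comes out low.

Bacterial memory switches can be underrated too. An inducer concentration adequate for continuous exposure may fail to register a brief pulse that a higher concentration records, probably by disabling the repressor sooner. In both cases, a dose fitted to an easy task conceals a capacity in a harder one.

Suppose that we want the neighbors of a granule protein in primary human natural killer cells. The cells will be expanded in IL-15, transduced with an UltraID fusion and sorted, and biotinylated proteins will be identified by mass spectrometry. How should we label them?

The tempting choice is the cell-line pulse, 50 µM biotin for 10 minutes. Cell lines correspond to the sensitive proteasomes, while killer cells may be the harder target, yielding a falsely empty list. As with the switch, concentration and time need testing together.

That pulse can fail in expanded primary human T cells, where the working start is 500 µM for 16 hours, or about 2 hours for time courses. For killer cells this is only grounds for suspicion, so titrate afresh. Keep normal biotin-containing medium and compare the standard pulse with 50 and 500 µM for 2 and 16 hours. Include untransduced and GFP-UltraID cells, each with and without added biotin. Adopt the mildest condition that preserves viability and gives a streptavidin signal above background, with a pattern distinct from the GFP control.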